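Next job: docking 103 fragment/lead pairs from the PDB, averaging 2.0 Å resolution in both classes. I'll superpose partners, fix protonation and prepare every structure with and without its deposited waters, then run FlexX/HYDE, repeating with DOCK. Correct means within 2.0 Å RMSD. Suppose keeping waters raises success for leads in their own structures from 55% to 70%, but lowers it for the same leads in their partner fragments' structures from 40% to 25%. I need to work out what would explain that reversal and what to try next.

My first thought is whether the fragment structures simply have less reliable waters, since water placement depends on resolution. But both classes average 2.0 Å, and each structure is compared with itself, wet and dry. Turning a 15-point gain into a 15-point loss would take a large systematic quality difference, which I have no reason to expect.

What does differ is the ligand around which the waters settled. In a lead's own structure, they outline its pose and supply bridging hydrogen bonds, so I suspect 70% flatters prospective performance. In the fragment's structure, they also fill space that the larger lead must occupy. If retained as fixed receptor atoms, they block the correct pose. Protein rearrangement can explain the dry gap of 55% versus 40%, but hardly the reversal.

I therefore read this as ligand-specific waters helping self-docking and obstructing fragment growth. I'd use the superpositions to find fragment waters within roughly 2.5 Å of lead heavy atoms, check that the new failures concentrate there, and redock with only those removed. I'd expect recovery to around 40% or better in both programs. Because that diagnostic uses the known pose, I'd then test a prospective version, using displaceable waters in FlexX or retaining only buried, well-coordinated ones.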